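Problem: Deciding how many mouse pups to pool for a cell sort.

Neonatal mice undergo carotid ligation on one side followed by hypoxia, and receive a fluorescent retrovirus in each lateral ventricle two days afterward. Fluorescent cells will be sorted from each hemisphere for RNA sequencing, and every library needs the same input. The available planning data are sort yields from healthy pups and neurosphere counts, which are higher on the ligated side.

Action: Size the pools from a trial injection in injured pups. Harvest at 48 hours, count fluorescent cells on each side, and calculate R = injured count / contralateral count. Collect about 1/R times as many injured hemispheres. For example, an R near one third calls for three times the tissue. Repeat the count at your intended sorting age and adjust the pools if R has dropped.

Reason: Both of your existing figures are likely to overpredict recovery. Sphere counts can climb because the rare stem cells withstand the insult and multiply. Conventional retrovirus, however, enters the genome only in dividing cells, and most of those within its reach are progenitors that have just suffered heavy losses. The ligated side will therefore probably run short first.

At analysis: A lineage can make up more of the injured sample while contributing fewer cells per hemisphere. Multiply its fold change in proportion by the endpoint R to check.

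Limits: This expectation rests on limited rat evidence at one injection time, so let your own mice establish the size of any shortfall.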